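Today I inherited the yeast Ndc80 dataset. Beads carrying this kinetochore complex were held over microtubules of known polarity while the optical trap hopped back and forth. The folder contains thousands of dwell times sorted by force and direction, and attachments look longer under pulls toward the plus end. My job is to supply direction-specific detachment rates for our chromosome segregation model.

Each of these dwell times began when a hop caught a bound complex and loaded it almost instantly. The clock then ran at steady force. Fitting the times directly assumes that the hop left the bond unchanged, yet abrupt loading can produce a directional difference that gentle loading does not. That is known only for a dynein fragment, and the cause is unsettled, so I have to test Ndc80 itself.

I'll use the same bead preparation with a stationary trap at 0.025 pN/nm and move the stage both ways at 225 nm/s. Only attachments formed at zero force will count. Because the linkage stretches, I'll get the true loading rate r(F) by fitting lines to the final 200 ms before ruptures. The detachment rate is then k(F) = r(F)p(F)/S(F), with p the rupture-force density and S the fraction lasting to F.

The deciding plot puts hop and ramp rates together for each direction, with bootstrap intervals. Agreement lets me use the inherited data. Otherwise, I'll give the modelers the ramp rates and explain that the asymmetry depends on protocol.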